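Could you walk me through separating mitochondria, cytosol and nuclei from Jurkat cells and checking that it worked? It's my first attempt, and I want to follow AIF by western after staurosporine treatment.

I'd use digitonin followed by differential detergent extraction, which is easier to reproduce than douncing Jurkats. Treat ten million cells per sample with 1 µM staurosporine for 2, 4 and 6 hours, including a DMSO control. Wash in PBS, save some as whole lysate, and keep everything cold with protease inhibitors.

Resuspend in 200 µL of 20 mM HEPES pH 7.4, 150 mM KCl and 2 mM MgCl2 containing 100 µg/mL digitonin. After ten minutes, spin at 2,000 g for five minutes. Clear the supernatant at 15,000 g for cytosol.

Wash the first pellet, then extract for ten minutes in 200 µL of buffer with 0.5% NP-40 instead. Spin at 1,000 g for five minutes and keep the supernatant, which contains mitochondrial and other membrane proteins. Wash the nuclear pellet twice, then sonicate in 200 µL of SDS sample buffer.

Load equal volumes and probe for GAPDH (cytosol), COX IV (mitochondria) and histone H3 (nuclei). Avoid lamins, which caspases cleave. AIF runs near 62 kDa, or 57 kDa once released, and nuclear signal is only convincing without COX IV.

First titrate digitonin from 25 to 200 µg/mL on untreated cells, choosing the lowest dose that releases GAPDH but not cytochrome c. If you need intact mitochondria, dounce instead and spin at 700 g, then 10,000 g.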